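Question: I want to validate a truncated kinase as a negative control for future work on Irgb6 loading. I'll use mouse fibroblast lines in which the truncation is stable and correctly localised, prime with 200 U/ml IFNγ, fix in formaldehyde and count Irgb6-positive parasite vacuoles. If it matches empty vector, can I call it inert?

Best answer: The usual worry with truncations is degradation or misplacement, which your lines exclude.

However, you would be comparing them under near-maximal drive, where partial activity and none tend to look alike. Purified fragments of the protein APC show this: some seem unable to promote β-catenin tagging until the already brisk background reaction is slowed.

Your brisk background is cytokine-driven loading. A truncation that still inhibits could pass as dead, then distort later experiments.

So no, not yet. At 200 U/ml even an intact kinase can seem ineffective, probably because its target is in excess, and dimmed vacuoles still count as positive. Titrate IFNγ to the lowest dose giving reliable loading, perhaps 0.3 U/ml, though this needs establishing in your cells. Compare truncation, full-length kinase and vector there and up the slope, measuring intensity on 20–40 vacuoles per condition chosen by phase contrast. Accept the control if it repeatedly matches vector where the full-length kinase clearly lowers intensity.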